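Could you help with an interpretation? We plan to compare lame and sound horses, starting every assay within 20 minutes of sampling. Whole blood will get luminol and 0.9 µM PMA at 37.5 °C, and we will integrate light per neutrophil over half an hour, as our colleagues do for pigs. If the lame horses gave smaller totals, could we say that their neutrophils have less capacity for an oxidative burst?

Most people would first ask whether the blood had deteriorated while waiting, but your prompt start takes care of that.

The difficulty is that you want to infer a full capacity from an interval chosen for a different animal. Until a process has run its course, a small amount so far may mean either that little is coming or that it is coming slowly. Tests of reactive bone scaffolds have this weakness: almost no red cells may burst in the customary hour, although many do within a day.

Your half hour would truncate the response in the same way. Both groups would be underestimated, and lame horses with an equally large but later burst would be labelled deficient. You could claim only that they emitted less light early on.

In your mixture, horse blood peaks at approximately 50–60 minutes, although pigs are reported to do so at 10–15. We don't know why, and assay conditions may contribute. Measure every 5 minutes for no less than 90 minutes. Begin with a few horses from each group, and keep going if their maxima fall among the final points. Then compare the complete curves, allowing for repeated readings from each horse, so that you can distinguish a lower response from a later one.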